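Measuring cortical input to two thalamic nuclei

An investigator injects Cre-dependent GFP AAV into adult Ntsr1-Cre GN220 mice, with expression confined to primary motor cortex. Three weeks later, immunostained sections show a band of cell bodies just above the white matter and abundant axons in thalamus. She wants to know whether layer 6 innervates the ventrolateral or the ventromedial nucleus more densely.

The usual layer 6 corticothalamic interpretation applies. Doubt about this driver arises in medial prefrontal cortex, where laboratories report mixed patterns, including layer 5a cells projecting to accumbens, and each colony needs checking. This injection is in motor cortex, where the line behaves conventionally, and the deep band of cells agrees. Confirm their position during routine histology and proceed. Outline both nuclei, divide traced axon length by imaged volume in each, and calculate the ventrolateral-to-ventromedial ratio for every mouse. Ratios consistently above one indicate denser ventrolateral innervation.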